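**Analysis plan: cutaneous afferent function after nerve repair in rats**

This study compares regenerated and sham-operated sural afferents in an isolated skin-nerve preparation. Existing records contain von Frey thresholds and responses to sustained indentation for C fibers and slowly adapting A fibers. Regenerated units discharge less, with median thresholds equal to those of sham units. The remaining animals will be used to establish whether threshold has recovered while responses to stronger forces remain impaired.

The obvious analysis would be a rank test on filament thresholds, with a nonsignificant result taken as recovery. We will not rely on it. Filaments sort thresholds into bins roughly 1.5- to 2.5-fold wide, and manual delivery adds noise. Both features favor apparent recovery even when a substantial deficit persists.

**Primary outcome.** Threshold will be the measured force at the first evoked spike during a continuous, feedback-controlled ramp at the receptive field's most sensitive site. We will cross-check it against ramp rate × (spike latency − conduction delay).

**Stimulus settings.** Pilot work will begin at 0 to 100 mN over 10 seconds. We will adjust the range and reduce the rate if units fire almost at onset, then lock the rate and tip for both groups.

**Nonresponders.** Units that never fire will be retained as censored above the maximum force.

**Decision rule.** For each fiber class, we will estimate the regenerated-to-sham threshold ratio with a 95% confidence interval, allowing for censoring and clustering by animal. Recovery will be declared only if the whole interval lies within our chosen margin of 0.80 to 1.25. An interval straddling either boundary leaves recovery undecided.

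**Secondary outcome.** Discharge will be measured in separate 10-second steps spanning 2 to 150 mN.

**Consistency checks.** We will compare the proportions activated by the smallest steps, expecting a drop if threshold is elevated. Discharge will also be plotted against force in excess of each unit's threshold. Overlapping curves will suggest that threshold accounts for the deficit, and a residual slope difference will suggest diminished gain.

**Limitations.** Filament and ramp values will not be combined, because their contact areas and loading rates differ. As the ramp's advantage rests on indirect evidence, new units will receive both tests for comparison. Conclusions will not extend to rapidly adapting afferents, which slow loading may fail to excite.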